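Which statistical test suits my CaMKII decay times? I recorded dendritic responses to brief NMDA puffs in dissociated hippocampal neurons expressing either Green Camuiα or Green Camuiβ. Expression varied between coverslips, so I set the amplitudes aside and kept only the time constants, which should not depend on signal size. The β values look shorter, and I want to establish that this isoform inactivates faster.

A mixed model on log decay times, grouped by culture, can show that the sensors differ. Assigning that difference to the isoforms requires knowing their oligomeric state.

Time constants are independent of scale, but they do depend on subunits having neighbours to phosphorylate them. Green Camuiβ appears to assemble incompletely in cell-line lysate, although the same tagging preserves α. That could shorten your decays, though its effect in neurons is only inferred.

Make separate HEK293 lysates containing each sensor and singly tagged α and β. Clear them by ultracentrifugation and follow GFP through a size-exclusion column that resolves megadalton complexes. Substantial extra signal after the reference peak means poor assembly, provided a denaturing gel shows full-length protein. Also give your NMDA puffs to neurons expressing the β sensor without its autophosphorylation site. Similar decay in mutant and parent would add to the concern.

If sizing is abnormal, try other linkers or untagged β until the profile recovers, and record again. A difference that survives supports your claim. Before then, write that the β sensor decays faster, possibly because of impaired assembly.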